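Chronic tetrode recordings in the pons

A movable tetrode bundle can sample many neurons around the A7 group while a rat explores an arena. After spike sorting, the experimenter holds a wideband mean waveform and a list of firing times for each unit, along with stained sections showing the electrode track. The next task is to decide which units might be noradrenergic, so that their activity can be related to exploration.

The phases of an ordinary spike stretch together, whereas a putative noradrenergic spike has a disproportionately late trough. Widths therefore overlap, and notches are often absent, but proportions differ.

Filter every waveform at 0.3–3 kHz and point its main peak upward. Measure from onset to the zero crossing after the peak (D2) and to the following trough (D3). Ordinary units give D3/D2 near 1.5, and those above about 1.7 are candidates. This boundary rests on limited glass-electrode evidence, so move it to the gap in your own histogram, and leave the units unsplit if none appears.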